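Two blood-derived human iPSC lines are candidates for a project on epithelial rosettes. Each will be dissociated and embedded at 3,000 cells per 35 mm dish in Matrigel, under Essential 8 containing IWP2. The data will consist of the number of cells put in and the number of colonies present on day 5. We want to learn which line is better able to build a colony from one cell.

Let N cells be seeded. A fraction s survives isolation, and a fraction g of those survivors grows into colonies. Provided each colony has one founder, the expected count is C = N × s × g. Percentage cloning efficiency is therefore 100 × C / N = 100 × s × g.

Counting cannot separate s from g, so avoidable early death looks just like poor growth potential. Monolayer experience tempts us to assume that Y-27632 takes care of s. In sparse gel culture with albumin-free Essential 8, substantial death persists. Supplying albumin as well lifts s to around its value in CloneR, which leads to the following procedure.

1. To raise s, make complete Essential 8 with 1% (w/v) human or bovine serum albumin, sterilise it by filtration, and add Y-27632 to 10 µM. Alternatively, use 10% CloneR in place of those two. Include 2 µM IWP2 in either case to restrain mesodermal differentiation.
2. To fix N, combine 3,000 cells in 100 µL of this medium with 100 µL Matrigel. Allow 30–60 minutes at 37°C, then overlay 3 mL of the same medium.
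3. To treat the lines equally, switch both to medium lacking albumin or CloneR at 24 hours. Maintain IWP2 and, initially, Y-27632, whose ideal withdrawal time is unresolved. Should survival remain low, try five days of supplementation.
4. To obtain C, count on day 5. Colonies should have one cell layer around a single Ezrin-lined lumen and express OCT4, SOX2, NANOG and OTX2 without TBXT.
5. To test the single-founder assumption, embed fluorescent and unmarked cells together. Colonies containing both arose by aggregation.

The algebra cannot tell us how far s will rise. The evidence is narrow and other laboratories' findings are mixed, so measure each line in triplicate with Y-27632 alone, albumin alone, both, and CloneR before ranking them.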